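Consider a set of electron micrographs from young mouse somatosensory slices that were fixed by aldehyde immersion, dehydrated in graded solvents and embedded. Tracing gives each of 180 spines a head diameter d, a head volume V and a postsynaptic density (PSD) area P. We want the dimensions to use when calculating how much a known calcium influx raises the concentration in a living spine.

Suppose processing divides every head dimension by S. Cross-sectional areas then fall by S², so if multiplying fixed areas by k matches high-pressure-frozen ones, S = √k. Restored heads have diameter Sd and volume S³V. Concentration varies inversely with volume, so raw values overstate the rise by S³.

PSDs, plausibly stiffened by their scaffold, can keep their size, so using S²P would inflate them.

Provisionally, use 1.22d, 1.81V and P unchanged. Because the evidence is mixed, check heads and PSDs independently against frozen tissue from the same animals.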